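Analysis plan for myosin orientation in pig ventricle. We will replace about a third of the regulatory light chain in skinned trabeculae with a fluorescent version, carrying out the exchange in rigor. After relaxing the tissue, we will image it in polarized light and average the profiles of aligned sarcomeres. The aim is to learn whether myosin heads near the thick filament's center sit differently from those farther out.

Brightness may reflect label uptake. In rabbit psoas partly exchanged in rigor, this subunit is brightest near the filament's center. Results differ between labs, and our tissue is cardiac, so we will check total intensity against a uniformly labeled model blurred by our measured optics. A match will justify uniform density; otherwise, we will fit each zone's density. The four parallel and perpendicular excitation and emission combinations will give the brightness-independent parameter P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament. Structural conclusions will rest on P2 fitted with that blur.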